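Read hastily, a c-Jun band in purified mitochondria means that nuclei have contaminated the sample. But this familiar nuclear protein also resides in the mitochondria of some human cells, and further centrifugation merely wastes material.

The surface marker O4 can mislead too. It ordinarily identifies the lineage that makes brain myelin, yet rat fat cells given the factor Sox10 display it without fully converting. Neither marker is as exclusive as its reputation, and in the second case the experiment itself widens its range.

Consider a worked case.

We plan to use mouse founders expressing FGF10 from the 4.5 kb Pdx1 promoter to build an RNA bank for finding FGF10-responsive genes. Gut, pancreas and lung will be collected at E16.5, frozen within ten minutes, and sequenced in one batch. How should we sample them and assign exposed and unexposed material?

Sorting by the promoter's accepted range would assume that its specificity survives the manipulation, and any overlooked expressing cells would land in the reference group. Lung, like the mitochondrion, is an unadvertised home of the marker, while FGF10, like Sox10, alters the pattern. Using lung as a baseline could hide real responses.

The particular mechanism probably differs, with FGF10 preserving lung progenitors that normally express Pdx1 only faintly and briefly. Around half of founders develop malformed lungs, sometimes in one lobe. Bank lung as an expected expression site, with every lobe in its own tube, and test each for transgene RNA. Even normal-looking lobes may have been exposed earlier, so take all unexposed references from matching organs of nontransgenic littermates.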